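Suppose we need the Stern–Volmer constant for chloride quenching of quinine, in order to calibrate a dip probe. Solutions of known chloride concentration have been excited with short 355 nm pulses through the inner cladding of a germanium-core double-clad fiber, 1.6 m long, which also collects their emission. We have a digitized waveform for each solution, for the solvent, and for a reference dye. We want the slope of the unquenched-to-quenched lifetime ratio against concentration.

The slope depends on which photons enter each lifetime. Light generated a distance z along the fiber returns after 2nz/c, where n is the group index and c is the speed of light.

The fiber's own fluorescence overlaps quinine's spectrum. If it arose everywhere, it would fill the record until the sample responded. With cladding launch it arises mostly near z = 0, probably because core light is quickly absorbed and cladding light barely overlaps the core. The sample sits at z = 1.6 m, so its pulse trails this burst by Δt ≈ 16 ns.

Centroids combine by weight, so a burst carrying fraction f shifts the whole-record centroid earlier by roughly fΔt. Quenching dims the sample and raises f, distorting the slope.

It follows that we should sum only from the valley between the pulses through five to seven lifetimes of decay. For the baseline-subtracted signal I, use τ = ΣtI/ΣI − t₀, choosing t₀ so that the gated reference reads correctly. Then fit the ratios.

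Few fibers have been characterized this way, so verify that the solvent trace is level throughout that window.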